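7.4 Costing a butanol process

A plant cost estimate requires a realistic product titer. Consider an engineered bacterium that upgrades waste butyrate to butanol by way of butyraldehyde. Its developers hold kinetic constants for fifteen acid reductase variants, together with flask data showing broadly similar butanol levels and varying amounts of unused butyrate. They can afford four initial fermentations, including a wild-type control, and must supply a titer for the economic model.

The estimate depends on which enzymes are fermented. Selecting only fast ones risks understating achievable titer, because at fermenter flux surplus aldehyde can harm cells and revert to butyrate.

Retain variants with normal growth and near-wild-type flask titer, whatever their unused acid. Order them by v = kcat × S/(Km + S) at plausible substrate concentrations, S. Alongside the control, ferment the slowest, the top flask producer and one bridging the largest activity gap. Slow winners are sparsely documented, so base costs on replicated fed-batch runs of whichever strain prevails.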